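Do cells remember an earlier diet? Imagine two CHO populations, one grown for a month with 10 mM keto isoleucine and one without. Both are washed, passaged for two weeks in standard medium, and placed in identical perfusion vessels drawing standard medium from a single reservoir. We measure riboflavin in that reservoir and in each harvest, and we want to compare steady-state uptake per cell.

Keto isoleucine should make you pause, because it can deplete riboflavin in fresh medium, and that loss can pass for uptake. When only one feed contains it, each feed needs its own assay. Here, though, the keto acid was washed away weeks ago, and both vessels draw from the same measured reservoir. One inlet value really does describe both. Go ahead and subtract each harvest concentration from it, multiply by that vessel's perfusion rate, and divide by its viable cell density. You can compare those rates directly.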